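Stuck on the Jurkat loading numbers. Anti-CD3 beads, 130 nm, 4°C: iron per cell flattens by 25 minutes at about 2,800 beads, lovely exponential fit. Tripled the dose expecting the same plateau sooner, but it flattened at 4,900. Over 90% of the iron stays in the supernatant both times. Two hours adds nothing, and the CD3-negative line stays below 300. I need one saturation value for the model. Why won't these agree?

They disagree because neither is likely to be saturation. A flat time course, however well fitted, only shows that net binding has stopped at that dose.

My best bet is that only a small fraction of your beads bind well, and the cells exhaust those while most iron stays free. A pure supply limit would triple the loading, so your 1.75-fold rise suggests sites are also starting to fill. The alternative is reversible equilibrium, where the plateau naturally rises with concentration, although multivalent beads usually detach slowly at 4°C.

To separate these, put the spent supernatant on the same number of fresh cells, alongside unused beads at matched iron. Much poorer binding means the active beads were depleted, while similar binding supports equilibrium.

For the saturation value, replenish the beads. Incubate at your higher dose for 30 minutes at 4°C, pellet at 300 g for 10 minutes, discard the supernatant and add fresh beads. Take parallel samples through one to five rounds, wash twice, and use the value where further rounds add nothing, which may take about three. Subtract the CD3-negative line at each round, since background accumulates. Include one incubation matched for total dose and time, as a single large dose may do as well. If the supernatant test supports equilibrium, run 1, 3, 10 and 30 times your original dose for an hour instead. Washing the stock first removes any free antibody that could lower the ceiling.

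If you need a placeholder today, a Langmuir fit gives about 7,800 beads per cell. Mark it provisional, because two points cannot test that model and it assumes equilibrium without depletion. Report 2,800 and 4,900 as apparent plateaus at their doses.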